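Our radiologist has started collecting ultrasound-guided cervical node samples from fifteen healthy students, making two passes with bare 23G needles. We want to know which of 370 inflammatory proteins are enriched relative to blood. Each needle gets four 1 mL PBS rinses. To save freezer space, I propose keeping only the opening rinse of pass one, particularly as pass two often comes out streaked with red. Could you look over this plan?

You would probably be discarding your best sample. Make the opening rinse of pass two your assay tube, and keep it unpooled. First passes often recover so little that dilution leaves patchy, variable profiles. That pattern is still provisional, so save both opening rinses and compare some pairs. Red streaks call for a control: fill another 23G needle with the student's fingertip blood, rinse with 1 mL of PBS, and prepare it identically. Using the same detection cutoff rule, proteins seen in the aspirate but not that control are unlikely to be carryover.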